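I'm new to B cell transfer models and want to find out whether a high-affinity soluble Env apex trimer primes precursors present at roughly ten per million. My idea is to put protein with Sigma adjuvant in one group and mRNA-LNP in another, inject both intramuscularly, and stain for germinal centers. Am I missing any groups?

**Top answer:** You need an intraperitoneal protein group. When PCT64 precursors are that rare, soluble ApexGT5 in Sigma adjuvant does almost nothing intramuscularly but primes intraperitoneally at the same dose. Other trimers may differ, but your design could discard a good one.

Per mouse, combine 10 μg of trimer in 100 μL of PBS with 100 μL of adjuvant, mix for at least 25 minutes, and inject it all intraperitoneally. Treat the intramuscular protein as an extra control. Base your answer on transferred cells in splenic germinal centers and epitope-specific serum IgG.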